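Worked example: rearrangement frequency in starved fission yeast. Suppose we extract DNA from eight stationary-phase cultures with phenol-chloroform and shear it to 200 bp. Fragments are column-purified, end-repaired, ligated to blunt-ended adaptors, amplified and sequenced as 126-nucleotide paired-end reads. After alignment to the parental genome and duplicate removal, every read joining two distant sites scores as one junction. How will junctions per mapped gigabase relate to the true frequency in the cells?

The calculation assumes that two sequences found in one read were already joined in a cell. However, end repair makes genomic fragments ligatable to each other as well as to blunt adaptors. Excess adaptor reduces this competition, but without A-tailing nothing prevents it. The resulting chimeras align convincingly to two distant sites, and since each is unique, duplicate removal retains them.

The scale matters. One gigabase represents roughly 75 fission yeast genomes. If, for illustration, one cell in a hundred carried a new junction, there would be fewer than one true junction per gigabase. That gigabase contains about eight million reads, so even one chimeric read in ten thousand would contribute 800 false junctions. Missing real junctions near read ends or within repeats cannot offset such an excess.

It is tempting to assume that this background would cancel against a growing culture, but the input DNA also differs. Starved cultures can accumulate dead cells, whose nicked, fragmented and partly single-stranded DNA is recovered by phenol-chloroform. Single-stranded ends can anneal through short homologies and be extended by the end-repair polymerase, creating further chimeras before ligation. The background may therefore rise with starvation and mimic biological repair. The parental genome sequence, having undergone no matching preparation, corrects for neither source.

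Junctions per mapped gigabase will most likely overestimate the cellular frequency, possibly by orders of magnitude, and need not be proportional to it. The background can be estimated by mixing in distinguishable DNA from a separately and equally starved culture before shearing, then counting joins between the two genomes. A-tailed ligation and removal of single-stranded DNA before end repair should reduce it, but a credible frequency needs independent evidence, such as junction-specific PCR on unprocessed DNA or a genetic rearrangement assay in survivors.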